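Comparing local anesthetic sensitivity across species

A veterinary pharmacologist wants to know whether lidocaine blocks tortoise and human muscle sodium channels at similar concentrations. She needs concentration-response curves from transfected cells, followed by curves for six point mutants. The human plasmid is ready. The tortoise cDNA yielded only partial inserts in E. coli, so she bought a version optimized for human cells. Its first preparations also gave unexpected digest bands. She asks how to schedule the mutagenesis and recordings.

The telling detail is that both versions misbehave in bacteria. Ordinary optimization does not reliably stabilize sodium channel genes, and every mutant would inherit the problem. She should first resynthesize the parent, preserving its protein while choosing each codon to differ maximally from the native one, with ties resolved away from the failed purchase. The design should be cleared of repeats and promoter-like motifs, then made without further vendor optimization. Because this remedy has little precedent, full sequencing after regrowth must confirm it before she makes mutants or measures block.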